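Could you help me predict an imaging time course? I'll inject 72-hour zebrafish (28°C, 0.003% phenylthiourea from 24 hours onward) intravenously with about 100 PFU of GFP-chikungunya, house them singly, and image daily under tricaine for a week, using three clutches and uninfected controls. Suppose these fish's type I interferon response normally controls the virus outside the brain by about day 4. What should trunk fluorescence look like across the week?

Let's sketch the obvious curve, with trunk GFP rising early and falling as interferon takes hold. Now suppose we finish the week with a misleading curve, although the uninfected fish look fine and the clutches agree. What could we have missed?

We might suspect phenylthiourea, since every fish receives it and uninfected controls cannot reveal an effect on antiviral defence. It does affect thyroid function and autophagy. To overturn our prediction, though, it would have to weaken interferon enough to keep peripheral infection going for days. We are using the standard concentration, at which larvae still mount strong interferon responses. A modest change in peak brightness or brain involvement is possible, but loss of control is unlikely.

Next we might ask whether GFP outlasts the virus. It is a stable protein, with a half-life of roughly a day in living cells, so a surviving cell could glow after replication stops. To hold the trunk at peak brightness, however, most infected cells would have to survive and retain their GFP all week. Chikungunya kills many of the peripheral cells it infects, and their signal disappears as they are cleared, while any survivors dim once synthesis stops. That gives us a tail on the curve, perhaps a day or two long, without changing its direction.

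So we should expect scattered green cells by day 1, a peak at roughly days 1 to 2, and a clear decline through days 3 and 4. By days 5 to 7, most trunks should be near background, with occasional lingering cells such as muscle fibres. Fish with brain infection may keep a green head after the trunk has faded, so we should score the brain and spinal cord separately from peripheral trunk tissue.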